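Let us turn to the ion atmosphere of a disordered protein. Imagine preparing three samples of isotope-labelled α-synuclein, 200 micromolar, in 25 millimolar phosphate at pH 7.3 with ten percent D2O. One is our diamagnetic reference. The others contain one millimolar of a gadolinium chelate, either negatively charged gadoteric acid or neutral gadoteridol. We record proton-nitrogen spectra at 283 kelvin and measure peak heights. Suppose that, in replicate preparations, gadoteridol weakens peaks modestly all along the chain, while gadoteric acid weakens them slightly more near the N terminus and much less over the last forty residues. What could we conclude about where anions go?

Let's follow the gadolinium from the stock into the tube. Could it escape, precipitate with phosphate or bind the protein? Both macrocyclic cages are extremely inert at this pH, so essentially all stays dissolved and chelated. Free gadolinium would also favour the acidic tail, where our anionic probe does least.

Next, each chelate diffuses past the amides and speeds their relaxation. Could we be seeing differences in access or stickiness? The probes have similar sizes and magnetic properties, and gadoteridol shows that the tail is accessible. A concentration mismatch would scale the effect everywhere, without reversing the ranking along the chain. Adding one millimolar probe barely changes an ionic strength of roughly sixty millimolar.

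Finally, relaxation becomes peak height. We lose some signal to water exchange, but that is shared across matched samples. Intrinsic linewidths and recovery between scans also matter, although comparing the probes residue by residue largely controls for both.

So we can conclude that the anionic probe is depleted around the acidic last forty residues and slightly enriched near the lysine-rich N terminus, as electrostatics predicts. Other small, nonbinding anions should behave similarly. For numerical local concentrations or potentials, we would measure transverse relaxation enhancements with both probes.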